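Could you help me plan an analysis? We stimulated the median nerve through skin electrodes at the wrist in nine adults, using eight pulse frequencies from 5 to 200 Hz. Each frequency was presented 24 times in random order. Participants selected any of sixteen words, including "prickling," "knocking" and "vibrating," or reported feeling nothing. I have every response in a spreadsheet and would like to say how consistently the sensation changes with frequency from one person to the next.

I would make your main result the agreement on which frequencies feel alike. Matching participants word by word can badly understate consistency, since the same transition may raise "prickling" in one and "vibrating" in another. Baseline subtraction leaves those rises attached to different words.

First, discard unfelt trials and make an 8 by 16 table of selection proportions per participant. Run principal component analysis on each table separately, centered but unstandardized, retaining 95% of the variance.

Next comes the essential part. Calculate Euclidean distances between frequencies from each participant's own scores, giving 28 unique values. Leave out the diagonal zeros, which inflate agreement. Calculate Pearson's r between these lists for all 36 participant pairs. Report the mean, with the word-level correlation beside it to describe shared vocabulary.

Then jackknife participants for a confidence interval, and shuffle each person's frequency labels to estimate chance. Plot the distance matrices, and if slow and fast pulses form two blocks, repeat the comparison within each. Regress distances on frequency differences too, since a simple intensity gradient might explain them.

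This method has had little validation, so collect some direct dissimilarity ratings if you can. Even strong agreement will not establish identical sensations.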